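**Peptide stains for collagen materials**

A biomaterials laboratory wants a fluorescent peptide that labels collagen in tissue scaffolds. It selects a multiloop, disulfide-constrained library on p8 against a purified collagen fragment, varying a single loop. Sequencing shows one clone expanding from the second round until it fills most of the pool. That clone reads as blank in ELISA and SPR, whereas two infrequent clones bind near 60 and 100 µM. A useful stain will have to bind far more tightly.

The dominant clone deserves a place in maturation next to the 60 µM binder. A phage bearing many peptide copies can survive washing even when each copy binds immeasurably weakly, and every round magnifies its advantage. Filtering on assay results can thus remove the lineage with the greatest potential.

Gather evidence that requires no affinity measurement. Adjust the phage dose until a signal is usable, and ask whether the confirmed peptide suppresses it, which would suggest overlapping sites. Also prepare a pool in which each non-cysteine position is separately encoded by NNK, and compare residue frequencies across two rounds of panning. Favored residues outside the original loop hint at contacts worth developing. How often such clones succeed is not established, so include a collagen-free selection and stop if it gives the same recovery and pattern.

Seek the first gains in the loops the library left alone. Fully randomize them in separate p8 libraries while retaining the selected loop. Monovalent p3 becomes useful only afterward, when descendants can be detected without avidity. Verify the eventual winners by SPR as folded synthetic peptides.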